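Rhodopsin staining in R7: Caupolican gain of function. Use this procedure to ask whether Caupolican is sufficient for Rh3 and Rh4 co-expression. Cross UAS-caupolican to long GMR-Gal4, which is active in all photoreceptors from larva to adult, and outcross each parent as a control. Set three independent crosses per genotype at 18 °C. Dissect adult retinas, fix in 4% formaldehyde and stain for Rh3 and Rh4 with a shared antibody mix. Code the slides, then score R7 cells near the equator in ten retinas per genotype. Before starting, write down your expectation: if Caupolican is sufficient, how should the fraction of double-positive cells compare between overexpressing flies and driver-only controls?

Let's start with what the controls should show. Near the equator, R7 cells normally express either Rh3 or Rh4, at roughly 30:70. Natural co-expression belongs to the dorsal third, where Iroquois genes such as caupolican allow Rh3 expression in Rh4 cells. We are therefore scoring where the baseline is low and there is plenty of room for an increase.

Now we ask what differs between the groups besides Caupolican's action on rhodopsins. Gal4 itself can disturb the eye, and this driver acts early and for a long time. But the driver-only flies carry the same dose at the same temperature, so that effect should largely cancel. The UAS-only outcross covers leaky expression and the insertion, and the shared antibody mix makes staining errors similar across genotypes.

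What wouldn't cancel is developmental damage from excess Caupolican itself. Could that fake our result? It would have to make many identifiable R7 cells contain both proteins, or fuse neighbouring ones so that we couldn't tell them apart. Mild roughness wouldn't do that, and a simple shift in subtype choice would change the Rh3:Rh4 ratio while leaving cells single-positive. Rearing at 18 °C also keeps Gal4 activity modest, and severe disorganisation would be obvious in the images we score. So damage is an unlikely explanation for widespread co-expression in orderly ommatidia. Early expression does leave open when and how directly Caupolican acts, but sufficiency requires neither to be settled.

We write down that, if Caupolican is sufficient, the double-positive fraction will be clearly higher in overexpressing flies, while driver-only and UAS-only controls stay near zero. The increase should come mainly from Rh4 cells gaining Rh3, so a complete response would reach roughly 70% of R7 cells, with the rest remaining Rh3-only.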